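When can a sign of progress be trusted? In nematode embryos, certain paired gut cells rotate from left and right to top and bottom. Their nuclei can make that journey while the cells stay put, so watching nuclei makes badly affected mutants seem nearly normal.

Human B cells can also mislead. The cytokine IL-13 triggers an internal signal within minutes, even in donors whose truncated receptors suppress the next day's response. In each case, the marker needs less to go right than the outcome does.

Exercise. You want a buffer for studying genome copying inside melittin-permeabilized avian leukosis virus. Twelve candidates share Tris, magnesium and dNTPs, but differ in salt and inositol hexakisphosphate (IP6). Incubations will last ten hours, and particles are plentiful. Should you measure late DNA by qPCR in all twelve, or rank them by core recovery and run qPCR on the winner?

Solution. Ranking by recovery rewards an intermediate state, which can survive the failure of later steps. Cores are the counterpart of the nuclei and the early signal, while DNA is the completed response. The winner could therefore be a buffer that preserves inactive cores, so measure DNA in all twelve.

Unlike the opening cases, this one may need a new ingredient as well as a better readout. In murine leukemia virus, IP6 and dNTPs give poor synthesis without millimolar ribonucleotides. For unexplained reasons, ATP or CTP restores it, while GTP, UTP and excess IP6 give stability without full activity. The avian virus may differ, so test each candidate with and without 6.7 mM neutralized ATP, include 40–80 µM IP6 in the range, and choose on late DNA yield.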